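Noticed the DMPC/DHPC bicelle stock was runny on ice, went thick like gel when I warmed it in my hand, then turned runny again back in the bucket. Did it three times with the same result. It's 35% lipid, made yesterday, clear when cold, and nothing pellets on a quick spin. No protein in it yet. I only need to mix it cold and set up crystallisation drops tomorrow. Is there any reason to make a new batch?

No, your batch is behaving just as it should. Concentrated DMPC/DHPC mixtures are fluid when cold and gel on warming near or above the DMPC transition, around 24 °C, as the small discs reorganise into larger, entangled assemblies. Reversible gelling, clarity when cold and no pellet are the signs of a good stock, and temperature cycling is a normal way to homogenise it.

For tomorrow:

1. Keep it tightly capped at 4 °C overnight. Freeze spare aliquots at −20 °C, since the lipids slowly hydrolyse in water.
2. Mix the stock on ice until uniform, and spin briefly in the cold to remove bubbles.
3. Gently pipette one part stock into four parts protein for 7% bicelles, a usual starting point. This dilutes the protein by 20%, so start at 12.5 mg/mL if you want 10 mg/mL.
4. Leave the mixture on ice for about 30 minutes, and keep it there while setting drops. Chill the tips and any robot source plate too. If it thickens, just cool it again.

Thickening or slight haze in the drops at incubation temperature is normal. If you have a spare subwell, set a matching drop with bicelles and buffer alone, because lipid can form shapes that look deceptively like protein crystals.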